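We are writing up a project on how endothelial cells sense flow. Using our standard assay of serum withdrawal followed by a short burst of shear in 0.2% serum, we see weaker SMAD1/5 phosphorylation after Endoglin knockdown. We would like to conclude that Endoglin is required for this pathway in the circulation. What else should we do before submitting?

Repeat the comparison without serum withdrawal, holding sheared and static cells in 20% serum, and make that your central figure. Dilute serum leaves so little BMP9 and BMP10 that cells lean unusually heavily on Endoglin to gather them. Take lysates at both 30 minutes and 24 hours. Your defect will probably vanish at the first point and become an excess of pSMAD1/5 at the second. Keep the word "required" only if the signal still falls with ligand plentiful, and state that culture findings await confirmation in vessels.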